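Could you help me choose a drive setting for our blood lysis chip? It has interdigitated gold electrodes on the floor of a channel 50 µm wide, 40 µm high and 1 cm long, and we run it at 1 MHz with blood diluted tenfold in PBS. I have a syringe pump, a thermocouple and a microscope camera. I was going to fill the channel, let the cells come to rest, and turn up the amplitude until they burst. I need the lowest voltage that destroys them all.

Keep the pump running and compare outlet with inlet. In PBS at 1 MHz, negative dielectrophoresis parks resting cells over the weak-field electrode centres, where they survive voltages that destroy cells flowing across the edges.

Start at 10 µL/hr and your highest voltage. After several transit times, lysis is complete if cells enter but none leave or accumulate. Switch off, confirm that cells reappear, let the chip cool, and retry 1 V lower until survivors emerge. Repeat at other speeds, since faster flow needs more voltage. Reject runs approaching 50 °C.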